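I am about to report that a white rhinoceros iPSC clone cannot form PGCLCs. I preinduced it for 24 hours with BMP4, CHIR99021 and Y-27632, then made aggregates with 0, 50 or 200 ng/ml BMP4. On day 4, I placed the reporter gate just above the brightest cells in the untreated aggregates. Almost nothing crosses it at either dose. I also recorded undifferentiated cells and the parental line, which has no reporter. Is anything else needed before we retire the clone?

Reporting failure now could condemn a clone that differentiates well. Your untreated aggregates received BMP4 and a WNT agonist during preinduction, which may be all the added stimulus they need. In some lines, BMP4 given afterward lowers PGCLC formation. If yours is one, the bright cells you gated away were PGCLCs, and the other samples were bound to look empty.

Redraw the gate using your undifferentiated and parental files, then apply it to all three doses. Look for a distinct positive population that is largest at zero and shrinks with increasing BMP4.

Next, repeat the induction with a 10 ng/ml condition added, giving zero as many wells as any other dose. Compare percentages and yields, calculating yield as positive fraction times live cells per aggregate. Sort the best condition and test for SOX17, TFAP2C, POU5F1 and NANOS3, alongside a fall in SOX2.

This behavior is not well established across clones, so let your repeat decide. If zero wins, adopt it and keep your preinduction. That outcome would not mean the cells can do without BMP signaling.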